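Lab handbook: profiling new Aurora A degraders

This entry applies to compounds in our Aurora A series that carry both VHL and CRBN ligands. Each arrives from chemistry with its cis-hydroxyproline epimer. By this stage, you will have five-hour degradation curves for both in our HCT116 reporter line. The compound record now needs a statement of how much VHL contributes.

Base that statement on the parent compound tested with and without cellular VHL.

1. Compare its potency and degradation rate in wild-type cells and several VHL-knockout clones. Using one molecule avoids differences in uptake between isomers.

2. Obtain live and lysed CRBN NanoBRET IC50 values for both isomers, because precedent is too scant to predict exposure. Equal lysed values and a lower live-to-lysed ratio suggest that the epimer is more available.

3. Enter "unresolved" if you only have overlapping isomer curves. A better-accumulating epimer can tie or overtake the parent through CRBN even when VHL matters greatly.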